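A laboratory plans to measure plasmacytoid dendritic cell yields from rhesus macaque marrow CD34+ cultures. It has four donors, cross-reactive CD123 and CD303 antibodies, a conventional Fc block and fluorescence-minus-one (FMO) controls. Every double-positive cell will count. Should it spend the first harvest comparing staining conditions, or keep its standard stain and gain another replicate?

The negative control never brings the probe to the cells. Anything caused by an agent's mere presence is therefore attributed to its special function. Gene editors meet this when a prime editor lowers reporter protein just by being targeted to the gene: a non-targeting guide misses that loss, and editing is overestimated.

Here, antibody held without recognizing CD303 would raise the apparent yield, and another replicate would only repeat the bias. In human cord blood cultures, CD123-intermediate cells can stain nonspecifically for CD303, probably through CD64, even after conventional blocking. Human IgG combined with a commercial Fc blocker nearly removes that signal and spares CD123-high cells. Whether macaque cells behave alike needs testing.

The first harvest should therefore compare no block, the usual block, IgG, a macaque-compatible Fc blocker, and the last two combined. Begin with 2.5 µL of each in 50 µL for 15 minutes at room temperature, titrate the IgG, and stain unwashed. Choose the condition that minimizes intermediate-cell signal while preserving CD123-high staining. If intermediate staining persists, check CD303 mRNA in sorted cells before counting them.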